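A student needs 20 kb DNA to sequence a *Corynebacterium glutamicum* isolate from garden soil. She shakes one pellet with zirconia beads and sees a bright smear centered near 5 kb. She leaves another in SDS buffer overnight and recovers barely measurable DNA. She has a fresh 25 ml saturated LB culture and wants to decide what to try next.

**1. What explains her results, and which reagent could help?**

Beads broke the DNA along with the cells, whereas detergent failed to breach the envelope. She should pair detergents with Zymolyase. Its usual target, yeast glucan, is missing, but the preparation also supplies protease that may assist lysis.

**2. What exactly should she do?**

She should pellet the culture (4,000 × g, 5 minutes) and suspend it with 30 units of Zymolyase 100T in 2 ml of buffer. This contains SDS, Triton X-100 and Tween-80 at 2% each, plus 250 mM NaCl, 5 mM DTT, 2 mM EDTA and 1 mg/ml RNase A. After 30 minutes at 50°C and 3 hours at 37°C, she should extract gently with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol.

**3. How can she judge the outcome?**

A viscous lysate and fragments around 20 kb indicate success. A watery lysate with little DNA suggests unopened cells, and a smear under 10 kb suggests damage. Because supporting evidence is sparse, she should also process a sample without Zymolyase. That tests the preparation's contribution without proving that protease is responsible.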